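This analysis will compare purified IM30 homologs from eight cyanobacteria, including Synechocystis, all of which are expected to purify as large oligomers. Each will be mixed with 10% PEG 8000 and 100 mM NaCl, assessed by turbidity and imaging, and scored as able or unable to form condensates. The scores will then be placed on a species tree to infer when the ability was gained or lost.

An aggregate score can be produced by assembly state alone. Synechocystis IM30 aggregates in this mixture but forms spherical droplets when disassembled by urea or mutation. Scoring only assembled proteins could therefore put false losses on the tree.

Every oligomer that aggregates will be retested at 32 µM in 20 mM HEPES, pH 7.6, 100 mM NaCl and 10% (w/v) PEG 8000, with 3 M final urea. That dose is established for Synechocystis IM30 and is only a starting point for the others. Light scattering and circular dichroism, without PEG or salt, will verify dissociation and a folded core. Where either check fails, we will titrate to the lowest urea concentration that satisfies both.

Turbidity will be recorded at 350 nm at five minutes, but scores will come from differential interference contrast images at fifteen. Controls will comprise buffer alone, urea alone, and PEG and salt without urea. Assembly-defective mutants will provide urea-free cross-checks.

Homologs that cannot be dissociated with their cores intact will be coded as missing data. Only aggregation that persists after verified disassembly, or an absence of droplets in that state, will enter the tree as a negative under these conditions.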